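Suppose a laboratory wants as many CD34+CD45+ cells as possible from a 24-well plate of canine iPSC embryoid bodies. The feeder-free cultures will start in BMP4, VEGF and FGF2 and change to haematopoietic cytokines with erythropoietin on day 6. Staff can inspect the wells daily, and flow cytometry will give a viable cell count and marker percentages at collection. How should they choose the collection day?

The usual approach is to wait until round cells are plentiful, but this maximises a population that becomes almost entirely erythroid.

Write the desired yield as Y(t) = N(t) × f(t), where N is the viable cell count per well on day t and f is the double-positive fraction. Inspection gives a rough impression of N and no measure of f. Round cells increase until day 18, yet f is appreciable mainly on days 6–7 and falls below detection by day 9. A large N cannot rescue the product when f is effectively zero.

It follows that collection belongs on day 7, about a day after round cells first emerge. To reach a target of T cells, plate at least T/Y(7) wells.

These dates come from one protocol and apparently one efficient line. To check another, measure Y in replicate wells on days 5–9 and the customary collection day, including floating and adherent cells and isotype controls. Retain the customary day if it matches the best within replicate scatter. Without such data, collect on day 7.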